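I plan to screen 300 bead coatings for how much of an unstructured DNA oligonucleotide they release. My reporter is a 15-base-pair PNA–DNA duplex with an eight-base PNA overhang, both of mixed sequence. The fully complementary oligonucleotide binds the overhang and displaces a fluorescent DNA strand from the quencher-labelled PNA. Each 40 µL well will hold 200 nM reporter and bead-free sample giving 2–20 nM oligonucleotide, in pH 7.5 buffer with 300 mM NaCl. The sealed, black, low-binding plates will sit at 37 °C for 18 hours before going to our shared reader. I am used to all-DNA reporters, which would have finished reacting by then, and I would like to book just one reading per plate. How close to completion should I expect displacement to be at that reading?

My first instinct is that displacement will finish, but PNA could change the kinetics, so I want to know how slow it could afford to be. The reporter is in at least tenfold excess, leaving 180 nM or more throughout. Eighteen hours is 64,800 seconds, and 99% completion takes 4.6 time constants. I therefore need a rate constant of 4.6/(1.8 × 10⁻⁷ M × 64,800 s), or about 400 M⁻¹ s⁻¹. DNA reporters with eight-base toeholds typically reach 10⁵ to 10⁶ M⁻¹ s⁻¹, so only a drastic slowdown would matter.

Could the tight PNA–DNA duplex hold the fluorescent strand too firmly? Each step of branch migration swaps one PNA–DNA pair for an equivalent one, so there is no cumulative energy penalty. Individual steps may be slower, but the strong toehold also holds the invader in place longer. Its eight extra pairs make reversal negligible, especially as the released strand has no toehold.

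Could the salt work against me? PNA–DNA pairing depends only weakly on ionic strength, and 300 mM NaCl screens repulsion between the incoming and outgoing DNA. The overhang might collapse or aggregate, but eight mixed bases beside a charged duplex are unlikely to do so severely enough, and the target has no structure to open.

I also wonder whether the long wait could erode the signal, since 2 nM is only 1% of the reporter. A mixed-sequence 15-base-pair PNA–DNA duplex should be stable at 37 °C, and any dissociated strand can rebind. The sealed, black, low-binding plates limit evaporation, bleaching and adsorption, and no beads remain to recapture the oligonucleotide.

I expect displacement to be essentially complete, above 99%, across your 2–20 nM range, probably within the first hour. Although I am estimating the rate for your sequence, the margin is wide enough that I am highly confident. I would book the single reading per plate as planned.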